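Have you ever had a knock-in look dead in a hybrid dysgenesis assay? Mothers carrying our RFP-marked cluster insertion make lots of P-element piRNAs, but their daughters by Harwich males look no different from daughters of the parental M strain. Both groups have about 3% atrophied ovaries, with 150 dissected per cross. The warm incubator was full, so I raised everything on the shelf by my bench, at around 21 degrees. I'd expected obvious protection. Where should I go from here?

Your knock-in hasn't been tested yet, because 21°C is too cool for appreciable P-element gonadal dysgenesis. With only 3% atrophy in the unprotected control, there was almost nothing to rescue.

1. Repeat at 29°C, with about ten virgins and five to ten Harwich males per vial and three or more vials per cross. Have the eggs laid at that temperature and keep them there through development, since sensitivity begins in the embryo.
2. Run parental M mothers alongside knock-in mothers, and add Harwich females crossed to M males as the protected control. Expect nearly all daughters of the M mothers to be dysgenic and almost none from the reciprocal cross.
3. Feed daughters yeast for three or four days, then score blind for zero, one or two developed ovaries. If mothers are heterozygous, record RFP too, as maternal piRNAs can protect daughters that don't inherit the insertion.

If the M control stays low at 29°C, check both stocks for P elements by PCR and get fresh Harwich. If both groups are fully dysgenic, try 25 to 27°C to reveal partial protection. If the controls work and there is still no protection, excise the RFP marker and retest, since a strong promoter inside a cluster may leave the insert's piRNAs abundant but inactive.

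Should the incubator still be full, a covered water bath with weighted vials and a temperature logger will do. Rear the fathers at 25°C or below so that heat doesn't compromise their fertility.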